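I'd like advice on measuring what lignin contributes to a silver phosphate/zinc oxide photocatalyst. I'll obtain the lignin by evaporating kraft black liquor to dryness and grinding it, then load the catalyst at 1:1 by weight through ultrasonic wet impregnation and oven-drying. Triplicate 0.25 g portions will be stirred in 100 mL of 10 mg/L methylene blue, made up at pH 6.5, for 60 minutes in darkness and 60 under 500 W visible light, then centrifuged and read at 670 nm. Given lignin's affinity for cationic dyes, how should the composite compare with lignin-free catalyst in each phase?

The composite will probably remove more dye in darkness, and could do better or worse under light, but neither difference would measure lignin's contribution.

Dried black liquor is roughly a third inorganic material, including carbonate, hydroxide and sulfide, and your preparation removes none of it. Each portion would carry roughly 40 mg, enough to push unbuffered dye solution to around pH 10 and favour cationic dye adsorption. Sulfide will also convert some silver phosphate to silver sulfide, changing the photocatalyst, while alkali-soluble lignin will leach out and screen light.

Acid-precipitate and thoroughly wash the lignin first. Then compare at matched final pH and equal photocatalyst mass, including a lignin-only control.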